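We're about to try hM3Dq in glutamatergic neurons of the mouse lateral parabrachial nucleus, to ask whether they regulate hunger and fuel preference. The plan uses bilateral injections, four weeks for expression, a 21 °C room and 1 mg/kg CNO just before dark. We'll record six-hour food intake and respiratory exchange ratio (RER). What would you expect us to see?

Your design applies a single forceful stimulus and reads two things that depend on the animal's overall state. If heavy stimulation turns the whole body down, both will follow, whether or not the cells specifically regulate them.

With BDNF neurons of the solitary tract nucleus, 1 mg/kg lowers temperature and energy expenditure, probably by pushing mice towards torpor. Your room is also below thermoneutrality, which favours that state. I can only suspect the same of your population, but if it happens, intake and RER will both fall and exaggerate the circuit's role in feeding.

To find out, compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg, following hourly expenditure and taking temperatures at 0, 2 and 24 hours. About 0.03 mg/kg separates the effects in the BDNF cells, but your threshold may differ. Rest any feeding or fuel claim on the lowest effective dose that spares both measures. If there is none, report the effects together.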